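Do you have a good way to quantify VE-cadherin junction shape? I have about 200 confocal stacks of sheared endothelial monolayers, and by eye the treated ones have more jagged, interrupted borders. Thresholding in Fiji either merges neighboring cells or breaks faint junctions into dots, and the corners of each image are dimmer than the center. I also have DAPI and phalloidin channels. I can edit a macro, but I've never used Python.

I'd find the cell outlines first, then measure VE-cadherin along them, so a broken junction becomes a measurement and stops ruining the segmentation. MorphoLibJ does this in Fiji (enable the IJPB-plugins update site) and is macro recordable.

Project the slices containing junctions, then correct the corners by dividing by a normalized flat-field image. A heavily blurred median of all your projections works well. Threshold DAPI to get one seed per cell, blur a copy of VE-cadherin with a sigma of 1 to 2 pixels, and run Marker-controlled Watershed. Discard cells touching the image edge.

For interruption, measure the fraction of each outline with VE-cadherin signal within about 0.5 µm, using the unblurred image and one threshold per experiment, set on controls. For jaggedness, divide each border's length by the straight distance between its ends. Analyze Skeleton reports both from the skeletonized outlines. Avoid circularity, because elongation under shear changes it too.

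Tune on ten mixed images, check against some blinded hand tracings, then freeze the settings and batch the rest, saving overlays to inspect. Use independent experiments as your n.

If outlines still wander, try Cellpose's graphical interface with VE-cadherin and DAPI, which needs installing but no coding. Phalloidin is most useful afterward, to see whether jagged segments sit at stress fiber ends, suggesting junctions under tension.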